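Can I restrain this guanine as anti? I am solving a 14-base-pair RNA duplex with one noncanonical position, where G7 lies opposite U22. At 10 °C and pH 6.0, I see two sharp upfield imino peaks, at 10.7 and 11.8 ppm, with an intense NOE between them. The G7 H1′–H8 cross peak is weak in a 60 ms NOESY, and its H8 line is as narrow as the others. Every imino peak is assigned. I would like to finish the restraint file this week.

Yes, restrain it as anti.

A weak H1′–H8 peak can mislead when a guanine faces another guanine. Those two bases often form a Hoogsteen pair and trade the syn and anti roles, which can broaden the strong syn peak until both look anti. That situation calls for trapping one orientation with N1-methylguanosine and measuring C8 shifts.

Your guanine faces a uridine, so it has no second guanine to trade with. An ordinary G–U wobble has two anti bases and two iminos bonded to carbonyls. Those protons resonate upfield and lie close together, which explains their intense mutual NOE. Your narrow H8 line also gives no reason to suspect lost intensity.

You can proceed in the usual way.

1. Calibrate the 60 ms spectrum against resolved cytosine H5–H6 peaks, using a reference distance of about 2.45 Å.
2. Convert peak volumes with r = r_ref × (I_ref/I)^(1/6). An anti H1′–H8 distance is about 3.7 Å, so expect roughly a tenth of the reference intensity. Leave generous bounds for spin diffusion and integration error.
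3. Give G7 the same broad anti torsion range as the other helical residues. Do likewise for U22 once you have checked its H1′–H6 peak.
4. Add the two wobble hydrogen bonds, from the G7 imino to U22 O2 and from the U22 imino to G7 O6.
5. Include the sequential NOEs on both sides, and set sugar puckers from the couplings. A small H1′–H2′ coupling supports C3′-endo.
6. Calculate one ensemble and inspect the violations around the pair. Some local change in twist is normal for a wobble.

You do not need a modified strand. Here the cross peak is weak because the protons are far apart.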